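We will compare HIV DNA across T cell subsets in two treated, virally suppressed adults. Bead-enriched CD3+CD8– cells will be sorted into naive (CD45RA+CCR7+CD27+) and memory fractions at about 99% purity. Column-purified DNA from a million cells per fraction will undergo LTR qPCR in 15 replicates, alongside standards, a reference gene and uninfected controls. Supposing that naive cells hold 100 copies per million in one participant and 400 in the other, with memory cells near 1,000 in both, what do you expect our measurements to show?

The assay should detect HIV DNA in both naive fractions, at about a tenth of the memory level in one participant and two-fifths in the other.

Mis-sorted memory cells could inflate the naive values, but 99% purity limits their contribution. Even if every contaminant were a memory cell, 10,000 cells carrying 1,000 copies per million would add only about 10 copies. Supplying most of even the lower naive signal would take roughly ten times that contamination.

The expected result stands: roughly 100–110 and 400 copies per million naive cells, against about 1,000 in memory cells, subject to counting and qPCR scatter. At least nine-tenths or so of the naive signal will come from naive cells.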